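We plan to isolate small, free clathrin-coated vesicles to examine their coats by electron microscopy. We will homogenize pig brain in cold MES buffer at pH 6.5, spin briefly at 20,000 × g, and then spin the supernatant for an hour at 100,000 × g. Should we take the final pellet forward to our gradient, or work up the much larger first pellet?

Coats falling apart is the common concern, but your mildly acidic buffer stabilizes them.

Keeping just one fraction can also mislead, if a distinct form of the target goes elsewhere. Charge-based purification of the tissue protein versican, for example, loses cleaved pieces that carry no charged sugar chains. Clathrin work has its own version: in infected leaves, pathogen effectors co-purify mainly from a 30,000 × g pellet, probably because plant endosomes retain clathrin, so that slower pellet is the one to use.

That problem arises when the wanted material includes large compartments. You want the small, free vesicles themselves, and those from brain are well known to stay largely suspended through a brief medium-speed spin and sediment at high speed. Take the 100,000 × g pellet, resuspend it gently in the same buffer, and continue to your gradient as usual.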